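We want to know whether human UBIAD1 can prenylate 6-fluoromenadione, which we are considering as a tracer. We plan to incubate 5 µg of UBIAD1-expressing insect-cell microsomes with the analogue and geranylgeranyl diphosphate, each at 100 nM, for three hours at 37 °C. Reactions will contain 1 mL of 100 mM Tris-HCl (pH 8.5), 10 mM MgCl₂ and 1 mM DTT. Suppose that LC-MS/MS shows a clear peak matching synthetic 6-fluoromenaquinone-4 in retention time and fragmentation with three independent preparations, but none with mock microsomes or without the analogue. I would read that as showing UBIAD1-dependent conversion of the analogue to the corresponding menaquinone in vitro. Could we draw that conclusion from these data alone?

The claim is qualitative, so what matters is whether anything other than UBIAD1-dependent prenylation of the analogue could produce this pattern.

The conditions suit menadione, which must be reduced to its hydroquinone before prenylation. Fluorination could alter that reduction or increase side reactions with DTT, and 100 nM substrate leaves little to spare. These problems would lower the yield, however. They would make a negative result ambiguous, but cannot explain away a clear product peak.

A more relevant risk is that the analogue contains some ordinary menadione, or loses fluorine during the incubation, so that the enzyme is really acting on another substrate. Both controls would still be blank in that case. But ordinary menaquinone-4 is about 18 Da lighter than the fluorinated product, and replacing fluorine with hydroxyl or a thiol also changes the mass. An adduct or isotope peak of a related compound might overlap in precursor mass, but it would also have to reproduce the standard's retention time and fragmentation. Positional ambiguity is similarly limited, because the starting material fixes the fluorine relative to the methyl group, and C3 is the only unsubstituted position on the quinone ring.

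The peak could instead be authentic material from the wrong source. Product contaminating the analogue, uncatalysed chemistry and background insect-cell activity should all appear with mock microsomes, which give nothing. A compound brought in with the UBIAD1 microsomes should appear without the analogue, and it does not. Carryover of the synthetic standard would have no reason to track only the complete reactions across three independent preparations.

Finally, microsomes contain other proteins, and a host reductase might help supply the hydroquinone. That would matter for a claim that UBIAD1 acts alone, but it is compatible with UBIAD1 dependence. The proposed wording also makes no claim about efficiency or tracer performance in cells.

Yes, these data alone would support UBIAD1-dependent conversion of 6-fluoromenadione to 6-fluoromenaquinone-4 in vitro, and the experiment can proceed as planned.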